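It is easy to conclude that a drug meant to stop immune cells shedding the receptor CD16a has failed when cells inside tumours carry less of it. Yet the same treatment preserves it on natural killer cells in blood. Probably the tumour also alters how fast the receptor is made and taken inside.

Whenever several flows set one amount, that amount cannot report on any single flow.

**Exercise**

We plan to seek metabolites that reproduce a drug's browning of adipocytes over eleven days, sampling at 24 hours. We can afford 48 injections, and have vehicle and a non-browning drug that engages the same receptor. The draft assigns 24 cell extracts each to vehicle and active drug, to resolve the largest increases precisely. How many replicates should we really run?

**Solution**

The draft spends everything on one pool with several entrances and exits. Cellular metabolite stands for surface receptor, and export for the uncounted loss. Extra replicates would only measure a depleted signal more precisely before we wrongly discarded it. The receptor problem is handled by sampling other cells, whereas we need the fluid around the same cells.

A metabolite that decreases in adipocytes can nevertheless brown them when added, possibly because the drug promotes its export, although the evidence is limited. Run six replicates each of baseline, vehicle, active drug and non-browning drug, measuring both cells and medium. That makes 48 injections. Use ANOVA and Tukey's test to rank first the metabolites that change, up or down, with the active drug alone. Integrate them in the raw medium data without an intensity threshold, and promote those rising there for testing.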